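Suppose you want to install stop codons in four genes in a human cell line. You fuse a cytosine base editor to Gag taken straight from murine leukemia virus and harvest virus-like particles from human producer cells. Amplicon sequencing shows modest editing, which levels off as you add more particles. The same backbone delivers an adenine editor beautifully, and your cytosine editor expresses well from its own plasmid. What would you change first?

Recode the fusion's Gag with human-optimized codons, keeping the protein and the Gag-Pol helper unchanged. Ribosomes must read Gag to reach your editor, and neither control shows that this fusion is plentiful. Nor does the plateau, because the helper makes particles without cargo, and those could saturate uptake. Recoding may give you about twice the editor, although evidence beyond AncBE4max is lacking. So make both versions side by side, measure editor per p30 capsid protein, and compare all four genes at equal doses. Do that before you blame the deaminase or DNA repair.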